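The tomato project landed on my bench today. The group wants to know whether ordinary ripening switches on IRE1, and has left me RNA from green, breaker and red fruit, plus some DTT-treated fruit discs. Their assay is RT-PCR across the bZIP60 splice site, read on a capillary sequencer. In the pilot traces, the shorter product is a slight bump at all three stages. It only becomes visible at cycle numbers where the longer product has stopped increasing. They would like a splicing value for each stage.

Before comparing stages, I need to know how much of that bump I would get with no splicing at all. In Arabidopsis, unspliced bZIP60 yields a little spliced-size PCR product, probably owing to its double hairpin. Tomato may do the same. If so, a rise in unspliced transcript during ripening could pass for IRE1 activation. Water and no-RT tubes would stay clean either way.

My essential addition is therefore tomato genomic DNA. After checking that it gives the same long amplicon, I will set up replicates approximating each stage's unspliced template input. They will share the samples' primers, polymerase, cycling and capillary run. Any short peak they give is background.

Next comes the unit. I will try template dilutions, but the pilot suggests that the two peaks will never be linear together. A plateaued denominator would exaggerate percent splicing, so I expect to count copies:

1. I will transcribe spliced tomato bZIP60 RNA in vitro and dilute it serially, beginning with roughly 1 to 1,000 copies.
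2. I will take those standards through the same reverse transcription and PCR as the fruit RNA, and fit peak area against copies within the linear range.
3. I will read each sample's copy number, N, from the fit and calculate N × D / m − B. D is my cDNA dilution factor, m is the RNA input in micrograms, and B is the matched genomic signal expressed in the same copies per microgram.
4. I will call a sample positive only if its uncorrected value exceeds the background mean by three standard deviations.

The DTT discs must come out clearly positive. I will also ask for IRE1-deficient tomato RNA, which would cover reverse transcription artifacts and should correct to about zero. Any stage below my cutoff gets recorded as "no splicing detected above background," which leaves room for activity too weak to measure.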